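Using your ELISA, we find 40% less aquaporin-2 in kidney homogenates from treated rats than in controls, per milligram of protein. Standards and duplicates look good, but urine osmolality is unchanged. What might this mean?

First, did you spin the homogenates and assay only the supernatant? With little or no detergent, even a gentle clearing spin can pellet plasma membrane. If treatment moves aquaporin-2 there from vesicles, you could discard more and see an apparent loss with normal urine osmolality. Good standards, duplicates and protein normalization would not reveal this.

To check, run a western of uncleared homogenate solubilized in SDS, using fresh or frozen tissue if you kept only supernatants. Spin another portion as usual, resuspend the pellet to the supernatant's volume, and load equal volumes of both. Warm at 37 to 60°C rather than boiling, and quantify both the 29 kDa band and the glycosylated smear at about 35 to 50 kDa.

An unchanged total with a larger pelleted share suggests redistribution, provided homogenization was comparable. If neither changes, suspect the ELISA. If the total falls or the share shifts, stain sections to see whether there are fewer principal cells, less protein per cell or a shift to the apical surface.

The drop may well be real, because total aquaporin-2 and urine concentration need not move together. Water reabsorption depends on the fraction in the apical membrane and on the medullary gradient, and rats with free access to water have considerable reserve. The remaining protein may be sufficient at baseline, perhaps helped by more vasopressin-driven trafficking.

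Another possibility is sampling. Aquaporin-2 is far richer in the inner medulla than the cortex, so pieces containing slightly less papilla could produce this difference. Treatment-induced hypertrophy or fibrosis could also dilute it per milligram. Compare kidney weights, and use either whole kidneys or consistently dissected regions. If you homogenized whole kidneys, calculate the amount per kidney too.

For matrix interference, run a twofold dilution series and a spike recovery on a pool from each group, looking for agreement after dilution correction and roughly 80 to 120% recovery. If either fails, dilute further and repeat. Neither detects protein lost in the pellet.

For function, measure 24-hour urine volume and water intake, since spot osmolality is noisy. Then, if your animal protocol allows, test maximal concentration with desmopressin or overnight water restriction. A lower maximum would reveal reduced reserve, while a normal one would suggest that the remaining aquaporin-2 is enough.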